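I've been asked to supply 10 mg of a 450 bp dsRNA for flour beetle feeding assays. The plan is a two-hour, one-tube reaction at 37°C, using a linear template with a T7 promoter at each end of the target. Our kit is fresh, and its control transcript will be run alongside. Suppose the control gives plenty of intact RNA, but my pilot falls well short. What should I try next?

RNase in the reagents would be everyone's first guess, but it would also damage the control.

What differs is that my template sends enzymes down the same DNA from opposite ends. Machines sharing a track in that way are liable to stall or dislodge one another, so each finishes fewer trips. Here the polymerases making sense RNA meet those making antisense. Interference is only the probable explanation, but the penalty is real: in vitro, inward-facing promoters give about three- to sevenfold less than outward-facing ones that each have their own target copy. If I simply scaled up, I'd be buying several kits to do the work of one.

So I'd rebuild the template. From left to right, it needs three leftward terminators, the target, a leftward T7 promoter, about 225 bp of spacer, a rightward T7 promoter, the target again, and three rightward terminators. The copies must be direct repeats, or both promoters will make the same strand.

I'd linearize in the backbone and transcribe 250 fmol per 20 µL for two hours. Before purifying, I'd add DNase and RNase T1 to remove the template and the single-stranded tails, since terminators with trimming give fewer apparent multimers than run-off. Then I'd check a native gel and size the 10 mg batch from the new pilot's full-length yield.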